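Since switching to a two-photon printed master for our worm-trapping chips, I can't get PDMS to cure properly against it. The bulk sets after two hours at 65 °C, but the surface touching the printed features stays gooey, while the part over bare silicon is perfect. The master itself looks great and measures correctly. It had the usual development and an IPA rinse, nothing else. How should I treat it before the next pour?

Give the master a thorough UV post-cure and a bake, then silanise it. Residual photoinitiator and unreacted resin in the print are almost certainly inhibiting the platinum catalyst in your PDMS. The good cure over bare silicon shows that your mix and oven are fine.

First remove the gooey residue by soaking in fresh PGMEA or your usual developer for about 10 minutes, then rinse in IPA and dry. Avoid wiping or sonicating, which can detach the features. Flood with 365 or 405 nm light for 30 to 60 minutes, ideally under nitrogen because oxygen hinders surface curing. Then bake at 120 °C for at least two hours, ramping up and down slowly so the print doesn't lift from the silicon. If adhesion is marginal, use 80 °C overnight or longer.

For clean release, give it about 30 seconds of gentle oxygen or air plasma, followed by an hour in a vacuum desiccator beside a drop or two of perfluorooctyltrichlorosilane. Handle the silane in a fume hood, as it releases HCl. Bake for another 30 minutes at 80 °C to drive off the excess. Silane alone is an unreliable barrier, so don't skip the UV and heat.

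Before a full pour, cure a small blob of 10:1 PDMS over some printed features using your normal schedule. It should peel away dry and glossy. If it is slightly tacky, clean the master, repeat the UV and bake overnight. One or two sacrificial casts often draw out the remaining inhibitor. Remeasure the narrowest traps afterwards too, since post-curing can shrink them slightly.

If the tackiness persists, about 1 µm of parylene C makes a dependable barrier, though it narrows gaps by twice the coating thickness. Without a coater, you can take an impression in tin-cured silicone, which tolerates these inhibitors, and cast an epoxy copy of the master. Wash and post-cure that copy well, because tin residues can also inhibit PDMS.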